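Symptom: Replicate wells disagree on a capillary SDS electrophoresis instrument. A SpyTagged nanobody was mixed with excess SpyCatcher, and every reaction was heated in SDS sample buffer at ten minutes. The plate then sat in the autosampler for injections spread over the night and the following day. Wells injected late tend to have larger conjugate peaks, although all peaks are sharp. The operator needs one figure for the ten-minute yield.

Suspect coupling in the queue. Heating in SDS may not permanently stop SpyCatcher, possibly because some refolds, and any extra conjugate is irreversible. Treat the queued values as upper bounds instead of averaging them. Repeat with staggered starts, so that each reaction reaches ten minutes, is heated at 95 °C for five minutes, and is injected immediately. The evidence is limited and comes from slab gels, so test the queue directly. Split one incomplete reaction, inject part at once and part after the longest wait, and allow queuing only if they agree within replicate variation.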